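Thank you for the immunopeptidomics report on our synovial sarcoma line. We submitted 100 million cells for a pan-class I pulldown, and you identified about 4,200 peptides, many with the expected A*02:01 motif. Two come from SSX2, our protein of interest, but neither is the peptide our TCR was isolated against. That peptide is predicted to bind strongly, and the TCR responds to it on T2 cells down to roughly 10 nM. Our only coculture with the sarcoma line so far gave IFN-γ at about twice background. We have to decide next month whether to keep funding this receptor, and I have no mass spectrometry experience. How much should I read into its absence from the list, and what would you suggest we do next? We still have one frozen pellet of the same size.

Read little into its absence, because discovery mass spectrometry misses many peptides that T cells can detect. The other two show that SSX2 is processed, but don't establish that your epitope is. The weak coculture concerns me more, since 10 nM sensitivity may be insufficient for a scarce peptide.

1. Save the pellet for targeted analysis with a heavy-labeled standard, checking first that the synthetic peptide is detectable.
2. Repeat the coculture and measure killing, with and without 48 hours of IFN-γ pretreatment, washing thoroughly. Include peptide-pulsed tumor, HLA blockade and an SSX2-negative control.
3. Since your line may underpresent this epitope, also test a second A2-positive tumor line with high SSX2, and an unrelated A2-positive line with and without transfected full-length SSX2.

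I'd keep funding if you see reproducible, specific killing of either unpulsed tumor line. If tumor recognition stays weak, detecting the peptide argues for a better receptor, while a sensitive negative favors another epitope. A transfectant-only response shows that the epitope can be processed, but not that tumors present enough.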